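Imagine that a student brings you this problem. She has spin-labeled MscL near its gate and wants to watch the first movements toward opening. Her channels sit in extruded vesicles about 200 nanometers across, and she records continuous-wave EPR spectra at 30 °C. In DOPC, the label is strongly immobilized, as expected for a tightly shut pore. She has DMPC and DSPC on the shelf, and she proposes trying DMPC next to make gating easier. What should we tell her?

We should tell her to go ahead. You may remember that choosing by thickness can fail in nanodiscs. There, MscL stays shut in DMPC yet expands in DSPC assembled far below its melting point. The suspected reason is that a protein belt fixes the area while too few lipids spread out to fill it.

Now, where are her channels? They are in large vesicles. There is no belt, and the lipids settle at their preferred area, so the familiar bulk properties apply. MscL flattens as it opens, and a thinner membrane makes that flattening cheaper. DSPC at her recording temperature would simply surround it with a thick gel.

Here is what she does. First, she dries the DMPC to a film, hydrates it comfortably above its transition of about 24 °C, and extrudes it warm. Second, she destabilizes the vesicles with detergent and adds the labeled channel at the ratio she used for DOPC. Third, she removes the detergent with adsorbent beads while keeping the lipid fluid. Fourth, she collects the proteoliposomes and checks their size and protein content. Fifth, she records DMPC and fresh DOPC samples at 30 °C with identical settings, normalizes the spectra to the same number of spins, and compares their central linewidths. A narrower line means a more mobile label, which would fit looser packing at the gate.

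Should she worry if the change is small? No, because thinning lowers the cost of opening without usually opening the channel by itself. So her last step is to titrate lysophosphatidylcholine into both samples, which drives opening by entering the outer leaflet, and see whether the thinner membrane responds sooner. If she wants to claim that the pore conducts, she will also need a flux or electrical measurement.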